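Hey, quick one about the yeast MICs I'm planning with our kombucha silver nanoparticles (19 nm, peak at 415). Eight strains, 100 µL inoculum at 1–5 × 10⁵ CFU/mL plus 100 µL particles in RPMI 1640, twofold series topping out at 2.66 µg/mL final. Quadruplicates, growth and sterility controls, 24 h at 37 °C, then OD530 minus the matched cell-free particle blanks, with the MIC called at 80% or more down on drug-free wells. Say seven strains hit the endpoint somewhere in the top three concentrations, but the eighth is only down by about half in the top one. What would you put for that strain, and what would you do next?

I'd put "MIC >2.66 µg/mL", note about 50% inhibition at that concentration, and retest with a higher range. Half inhibition misses your 80% endpoint, so you only have a lower bound, and you shouldn't extrapolate a value from it.

If the stock allows, add 5.32, 10.64 and 21.28 µg/mL final, keeping a couple of overlapping concentrations, the matched particle blanks and one of the other strains as a comparator. The partial inhibition suggests the endpoint may be just one or two dilutions higher. I wouldn't call the strain resistant, since the other seven are also near the top of your range and MICs commonly vary by one twofold step.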